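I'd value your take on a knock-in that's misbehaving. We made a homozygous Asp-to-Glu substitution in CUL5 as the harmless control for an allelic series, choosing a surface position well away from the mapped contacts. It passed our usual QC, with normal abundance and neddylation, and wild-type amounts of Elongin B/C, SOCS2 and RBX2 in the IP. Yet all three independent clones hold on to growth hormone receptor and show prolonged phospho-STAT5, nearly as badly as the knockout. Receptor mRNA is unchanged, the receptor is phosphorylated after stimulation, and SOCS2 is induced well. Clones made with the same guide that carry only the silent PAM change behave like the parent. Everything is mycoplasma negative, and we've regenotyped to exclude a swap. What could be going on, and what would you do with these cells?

My best bet is that this Asp matters, and you've made a ligase that assembles but captures the receptor poorly. Your controls tie the phenotype to the substitution, and your QC measures neither substrate recruitment nor catalysis. Even one extra methylene in a cullin, away from mapped contacts, can weaken its adaptor's hold on substrate, though that needs testing for CUL5.

If recruitment is normal, I'd suspect ARIH2, since neddylated CUL5 must rearrange to activate it for substrate priming. Next come poor substrate positioning or chain extension, then altered CAND1 or signalosome cycling.

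First, compare parent, mutant and knockout 0, 15 and 60 minutes after growth hormone, with MG132 and bafilomycin to preserve conjugates and even out receptor levels, since extra receptor can mask weak binding. In native IPs, measure receptor recovered per SOCS2 pulled down, and check ARIH2 on CUL5. Measure receptor ubiquitination by denaturing IP. Separately, without inhibitors, deplete CUL5 or SOCS2: receptor should rise in the parent but barely move if the ligase is already inactive. Test another CRL5 substrate too, such as APOBEC3G with Vif, to see whether the defect is general, and confirm that wild-type CUL5 rescues.

ARIH2 binding can be transient, so the firmer test uses purified neddylated CUL5-RBX2 with ARIH2 and UBE2L3. Weak stimulation of ARIH2 autoubiquitination implicates activation, while normal stimulation and recruitment point toward positioning or extension. If those tests are all normal, compare interactomes by mass spectrometry.

Keep all three clones and freeze early passages, as this could be the most informative allele in your series. Add Ala and Asn at that position, and choose another neutral control, screening it first for rescue of the knockout.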